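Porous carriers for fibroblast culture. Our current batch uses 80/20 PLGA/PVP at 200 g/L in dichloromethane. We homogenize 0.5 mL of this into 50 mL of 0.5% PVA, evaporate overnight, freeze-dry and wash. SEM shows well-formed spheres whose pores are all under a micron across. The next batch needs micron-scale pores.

The usual approach keeps dichloromethane below its water solubility, about 1–1.5% v/v, so droplets harden before PVP escapes, but this supplies too little oil. Pore size peaks somewhat above saturation. Expect submicron pores at our present 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%.

1. Set oil volume to 0.02 × bath volume, or 1.0 mL per 50 mL. This matters most, because etching cannot reliably repair a wrong ratio.
2. Use 85:15 PLGA (0.6 dL/g) and roughly 3.5 kDa PVP, since other grades may shift the window.
3. Homogenize for one minute at 10,000–13,000 rpm and evaporate overnight at room temperature. Keep both constant, since they may also affect the window.
4. Freeze-dry and wash to empty the pores, then confirm PVP removal by FTIR.
5. Compare 0.75, 1.0, 1.25 and 1.5 mL of oil by SEM, measuring several particles each, because the evidence for the exact window is thin.
6. Only then raise the PVP fraction if needed, holding the oil at 2%, where extra PVP enlarges pores.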